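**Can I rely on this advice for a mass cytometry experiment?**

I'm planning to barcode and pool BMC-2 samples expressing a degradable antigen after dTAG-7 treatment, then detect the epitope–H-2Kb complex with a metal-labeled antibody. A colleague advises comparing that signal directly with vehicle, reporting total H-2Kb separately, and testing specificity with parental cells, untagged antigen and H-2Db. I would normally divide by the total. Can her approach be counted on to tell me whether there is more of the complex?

Yes. Comparing the unnormalized signal with vehicle tells you whether the specific complex increases, regardless of what total H-2Kb does. Her controls then tell you whether the increase depends on your antigen and its tag.

Your usual division falls short because dTAG-7 raises total H-2Kb in BMC-2 cells expressing a degradable model antigen. H-2Db stays flat, and neither changes in parental cells. The likely reason is that extra peptide lets more H-2Kb reach the surface, but the advice holds without that explanation. Dividing reduces your fold induction by exactly the fold increase in the total, whether the antibody carries a metal or a fluorophore.

1. Treat tagged-antigen, untagged-antigen and parental cells with 1 µM dTAG-7 or 0.1% DMSO. Cover 30 minutes to 30 hours and be sure to include 2 hours. The complex peaks at about that time and then drifts back to baseline.
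2. Barcode and pool the samples, then split the pool for separate complex, H-2Kb and H-2Db stains. Save some unpooled cells to measure antigen abundance.
3. Apply your normal bead correction for instrument drift, debarcode, and gate on live single cells. Bead correction is fine because the beads don't respond to the drug.
4. Working with untransformed intensities, subtract the matching parental sample's complex signal from each expressing sample's signal.
5. Calculate 100 × (1 − untreated/treated). This is the percentage of the treated signal that depends on the degrader.
6. Report treated versus vehicle H-2Kb as a separate outcome.

Then read the controls. If totals increase in parental cells, pursue a wider drug effect. If both allotypes increase only in expressing cells, look into further peptides from the target or consequences of removing it. If parental totals and H-2Db are steady, and the untagged antigen changes in neither abundance nor presentation, report the increase in complex as specific and tag-dependent.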